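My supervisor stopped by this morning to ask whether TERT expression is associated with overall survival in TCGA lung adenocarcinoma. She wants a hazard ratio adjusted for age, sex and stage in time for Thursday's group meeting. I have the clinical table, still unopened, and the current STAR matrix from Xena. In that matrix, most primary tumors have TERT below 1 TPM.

My first instinct is to run one Cox model on this matrix. With reads this sparse, though, another standard pipeline could rank the patients quite differently, correlating as poorly as about 0.4, and change my answer. I'll declare STAR primary now, fetch legacy RSEM too, and keep the shared patients. I'll check correlations and median-split agreement, convert each source to z-scores, and fit identical adjusted Cox models. Thursday's slide gets the agreement figures and both per-SD hazard ratios with intervals. If the conclusions conflict, STAR stays primary and I label the finding processing-sensitive.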